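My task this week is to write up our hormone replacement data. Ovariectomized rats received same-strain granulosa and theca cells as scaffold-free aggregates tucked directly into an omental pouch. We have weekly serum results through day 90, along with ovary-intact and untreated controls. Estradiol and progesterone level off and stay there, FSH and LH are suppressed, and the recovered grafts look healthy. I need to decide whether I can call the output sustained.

I would hesitate if I were projecting from one month of data on coated calcium alginate capsules. Their estradiol can fade from day 40-60 while everything else looks fine, although labs' experiences differ and anyone using them should check weekly.

These aggregates went in without a scaffold, so there is no gel to calcify or stiffen, and our estradiol measurements already span the whole period. I will plot each rat's values, compare groups with our normal longitudinal analysis, and report sustained output over the 90 days observed.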